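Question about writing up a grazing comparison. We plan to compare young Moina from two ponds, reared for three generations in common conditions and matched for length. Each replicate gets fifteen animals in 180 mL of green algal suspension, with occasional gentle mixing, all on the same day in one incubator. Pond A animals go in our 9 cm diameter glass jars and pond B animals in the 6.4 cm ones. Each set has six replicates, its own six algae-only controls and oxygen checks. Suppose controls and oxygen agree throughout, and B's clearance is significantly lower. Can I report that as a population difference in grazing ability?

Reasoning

Three generations in common conditions should remove most carryover from the ponds, length matching limits size effects, and a single day and incubator remove the obvious differences in timing and temperature. The jars remain, and every A replicate has one shape while every B replicate has the other.

At 180 mL, a 9 cm jar holds water about 2.8 cm deep, whereas a 6.4 cm jar holds about 5.6 cm. Volume per animal is identical, but B has twice the depth and half the floor and surface area. Agreement in oxygen makes unequal aeration an unlikely explanation. Agreement among the algae-only controls, together with mixing, likewise argues against differences in algal growth or settling large enough to account for the result.

Those controls contain no animals, however, so they cannot reveal how Moina responds to the vessel. Cladocerans position themselves in relation to light and boundaries, and may gather near the surface or bottom. Changing depth and floor area can alter local crowding, contact with surfaces, swimming and access to algae between mixings. Any of these could change clearance in animals of identical grazing ability. The size and direction of such an effect are uncertain, but a twofold depth difference in such shallow water cannot be assumed harmless. Six replicates and a significant test establish that the two sets differ without showing whether pond or jar is responsible.

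The result therefore cannot be reported as a population difference in grazing ability, and that judgment is firm because the design cannot separate the two causes. Run both populations in the same jar type or, if glassware is limited, put three replicates of each population in each type and include jar type in the analysis. Lower clearance by B within matching jars would support the claim.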